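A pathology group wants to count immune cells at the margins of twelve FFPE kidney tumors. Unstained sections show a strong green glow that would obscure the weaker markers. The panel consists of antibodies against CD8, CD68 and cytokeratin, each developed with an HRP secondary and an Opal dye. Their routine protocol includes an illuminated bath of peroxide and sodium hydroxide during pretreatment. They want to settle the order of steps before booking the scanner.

The order follows from what each signal needs in order to form. An Opal signal appears where HRP deposits dye, and HRP sits wherever a detection reagent has found its target. The bleach must therefore spare the target, the enzyme and the dye.

In RNAscope, the target is RNA. Alkaline peroxide applied before hybridization impairs that staining, probably by degrading transcripts before probes can bind. There, the bleach has to wait until AMP3 is finished, just ahead of the first HRP reagent.

Here, all three targets are proteins detected by antibodies. No signal depends on intact RNA, and there are no amplification trees to wait for. The remaining requirement is to keep the bleach away from the detection reagents and dyes, which pretreatment already does.

The group should go ahead with its routine order. Bleach during pretreatment, rinse thoroughly, run each antibody and Opal cycle, then counterstain and mount. Include the usual positive tissue and no-primary controls to confirm that the epitopes stain and the background is acceptable.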